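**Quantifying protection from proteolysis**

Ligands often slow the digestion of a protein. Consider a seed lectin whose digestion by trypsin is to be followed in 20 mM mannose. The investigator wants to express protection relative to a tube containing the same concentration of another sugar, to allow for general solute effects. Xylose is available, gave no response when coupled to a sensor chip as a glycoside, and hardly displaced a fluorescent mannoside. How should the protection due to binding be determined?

Chip and displacement measurements both overlook a separate pocket that encloses a sugar's anomeric hydroxyl. The tether prevents entry, and free sugar entering it displaces no probe. Xylose might therefore bind as strongly as mannose and protect the reference sample too.

First titrate the lectin with free mannose, xylose and other candidates in a calorimeter, subtracting dilution heats and confirming flat results at a second temperature. From each dissociation constant, calculate occupancy as 20/(Kd + 20), with Kd in mM. Choose a reference with negligible occupancy, then divide its digestion rate by the rate in mannose.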